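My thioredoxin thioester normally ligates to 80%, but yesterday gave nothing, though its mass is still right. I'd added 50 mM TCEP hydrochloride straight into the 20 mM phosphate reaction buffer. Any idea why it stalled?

The TCEP almost certainly acidified your reaction. At 50 mM, the hydrochloride overwhelms 20 mM phosphate and can bring the pH down to around 2 or 3. That leaves virtually no thiolate for ligation but preserves the thioester, which fits the unchanged mass. Spot a microlitre on pH paper to check.

If it is acidic, you can probably rescue it. Add concentrated phosphate to 100 to 200 mM, then adjust to pH 7.0 with dilute NaOH, mixing well and avoiding overshoot, which hydrolyses the thioester. Add fresh thiol catalyst and check by LC-MS after an hour and again the next morning. If the protein has precipitated, 6 M guanidine should bring it back, and thioredoxin generally refolds well.

Next time, use a 0.5 M TCEP stock neutralised with NaOH and frozen in aliquots. Ligate in 100 to 200 mM phosphate with 10 to 20 mM TCEP and your usual thiol. Check the pH after everything is in, since MPAA and peptide TFA salts also lower it.

If the pH was already neutral, or correcting it doesn't help, check the mass of the cysteine partner. A loss of 32 Da suggests desulfurisation by TCEP, while gains of 12, 26 or 40 Da suggest capping by aldehydes or acetone. In either case, repeat with fresh partner and fresh buffer.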